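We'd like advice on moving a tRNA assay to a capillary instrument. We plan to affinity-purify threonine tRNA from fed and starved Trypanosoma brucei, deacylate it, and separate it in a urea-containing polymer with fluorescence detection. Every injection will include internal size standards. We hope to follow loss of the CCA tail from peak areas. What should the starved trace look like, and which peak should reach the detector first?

Drift between injections is the usual worry with capillaries, and your internal standards let you correct for it.

What they can't tell you is whether two very similar analytes will arrive in order of size. Standards calibrate length only for molecules that behave as they do. A strand that holds on to some structure can travel anomalously, and when two strands differ by just a few percent, that could be enough to exchange their places.

Your software will call the earlier peak shorter. Should the trimmed tRNA lag behind, you would record intact molecules as tailless, and the rise of the later peak might be mistaken for precursor accumulation.

On slab gels of 8% polyacrylamide with 7 M urea, this very tRNA does lag when starvation removes its CCA. It is three nucleotides shorter, yet lies above the intact form. Residual folding may explain that, but the mechanism is unsettled and your matrix differs, so I can't promise either order, or even two resolved peaks.

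Assign them through their 3′ ends. Inject starved-cell tRNA before and after treatment with CCA-adding enzyme, CTP and ATP. The trimmed peak should shrink while the mature peak grows. Check that the same peak disappears on refeeding and tracks tailless sequencing reads. Matched transcripts with and without CCA are useful support, but lack native modifications, so don't let them decide the labels.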